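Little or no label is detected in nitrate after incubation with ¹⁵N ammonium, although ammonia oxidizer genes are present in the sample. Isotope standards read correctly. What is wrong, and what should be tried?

Most likely, either the label is sitting in nitrite or too little was oxidized to show against the nitrate pool. Genes can persist in dormant or dead cells, so a very low rate may also be real.

First, measure ammonium, nitrite and nitrate in leftover sample, with ¹⁵N in each if possible. Also carry a ¹⁵N nitrate spike in your sample matrix through the whole preparation, since clean standards can miss recovery problems. If that recovers well, the results should point to one of these causes:

- If nitrite is labeled, nitrite oxidation is lagging. Calculate the rate from nitrite plus nitrate, omitting any sulfamic acid step. Where ambient nitrite is scarce, adding 0.5 to 1 µM unlabeled nitrite helps trap the product.
- If labeled ammonium remains, the signal is probably too small. Increase the enrichment or incubate longer, remembering that additions well above 10% of ambient can stimulate the rate.
- If ammonium has disappeared or lost its enrichment, uptake or mineralization is removing or diluting the tracer. Incubate in the dark, add more tracer and sample earlier.
- If nitrate falls or oxygen runs low, the product is probably being consumed. Keep samples aerated, and check for loss in a parallel bottle with ¹⁵N nitrate.

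For the next run, use fresh material in triplicate, in the dark at field temperature and pH, and sample at 0, 6, 12, 24 and 48 hours. Compare your usual spike with a generous one, roughly 5 to 50 µM for water or 20 to 50 mg N per kg for soil. Include an acetylene-inhibited control and a positive control such as nitrifying sludge. Filter and freeze the waters or extracts without acid, which destroys nitrite.

If only the generous spike works, the original assay was limited by substrate or sensitivity. If only the positive control works, report activity as below your detection limit, and mix some sludge with your sample to test for inhibition.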